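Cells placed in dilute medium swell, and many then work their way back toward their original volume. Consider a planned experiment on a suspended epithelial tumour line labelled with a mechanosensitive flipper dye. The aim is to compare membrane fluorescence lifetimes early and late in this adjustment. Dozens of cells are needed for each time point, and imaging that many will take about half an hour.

A live sample would keep changing throughout acquisition, blurring early and late responses together. Timed fixation offers a way to give all its cells one sampling time. Suspended MCF-7 cells stained alive with Flipper-TR and promptly fixed after hypoosmotic shock have longer lifetimes than controls fixed the same way.

Begin by dividing live-stained cells between 1× and 0.5× PBS. Image a few from each live, and fix matching portions at that time point. The diluted sample should read longer in both preparations.

For the main series, fix aliquots before dilution, one minute afterward and ten minutes later. Punctual sampling matters most. Treat each with 4% paraformaldehyde for 15 minutes at room temperature, rinse twice and image the equatorial membrane. Report the dominant component of a double-exponential fit relative to the fixed control.

If, as seems likely, the retained signal comes from tension acting on lipid packing, the series follows tension at the chosen moments. It supplies no absolute values. Adopt the fixed series when the preliminary pairs agree in direction, and stay with live imaging when they do not.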